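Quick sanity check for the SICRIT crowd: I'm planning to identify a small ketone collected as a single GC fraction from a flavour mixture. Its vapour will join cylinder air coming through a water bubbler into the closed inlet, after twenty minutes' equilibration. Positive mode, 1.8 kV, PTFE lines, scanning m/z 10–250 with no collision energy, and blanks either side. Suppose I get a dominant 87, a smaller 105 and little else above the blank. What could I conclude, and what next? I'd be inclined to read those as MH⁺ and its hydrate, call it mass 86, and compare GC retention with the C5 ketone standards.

The instrument would register ions at nominal m/z 87 and 105 that rise above the blank. Getting from there to a C5 ketone takes three steps: the ions belong to your fraction, 87 is the intact protonated molecule, and a ketone of mass 86 has five carbons. The bracketing blanks, equilibration and closed inlet support the first. Protonated water clusters fall at 73, 91 and 109, so they explain neither peak.

The second step is reasonable. Humid air favours proton transfer, ketones accept protons readily, and a smaller peak 18 units higher fits a water adduct. An air discharge can oxidise analytes or form NO⁺ adducts, but you have no prominent series spaced by 16 and no partner at 116. You could instead read 105 as MH⁺ and 87 as water loss, which can happen in the source without collision energy. A ketone of mass 104 that dehydrates so easily would probably be a polar, heavily oxygenated compound, however, and is a less natural candidate for a volatile GC fraction. Mass 86 is a sound working assignment, and retention will test it independently.

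The third step does not follow from the spectrum. C5H10O has nominal mass 86, but so does C4H6O2, which includes diacetyl, a very common flavour ketone. Both would give 87 and could give 105. Their protonated ions lie at about 87.080 and 87.044, indistinguishable at unit resolution. A panel containing only C5 ketones could therefore give no match or a misleading near match, especially on a polar column, where diacetyl and 2-pentanone can elute very close together.

Call it a ketone of probable nominal mass 86 and go ahead with the retention comparison, running diacetyl alongside 2-pentanone, 3-pentanone and 3-methyl-2-butanone under conditions that separate all four. If exactly one matches, take that as your identification. If none does, reopen the formula and ion assignment.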